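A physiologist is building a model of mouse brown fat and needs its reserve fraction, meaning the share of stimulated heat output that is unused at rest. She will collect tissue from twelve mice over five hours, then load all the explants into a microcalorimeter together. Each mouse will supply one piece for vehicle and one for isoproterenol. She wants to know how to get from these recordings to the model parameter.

Begin with what a vial reports. Its mean power is the medium's background plus tissue mass times output per gram. Therefore:

Output per gram = (vial power − blank power) / mass in grams.

Call the fresh basal output B and the stimulated output S. The reserve fraction is R = 1 − B/S.

The pieces wait before being measured, however. If waiting preserves a fraction a of basal output and a fraction c of stimulated output, then:

Observed R = 1 − (a/c)(B/S).

Treating both pieces identically cancels the storage effect only if a equals c. Ice breaks that condition. Even with the preservation buffer BIOPS and brief rewarming, a can be about one half while c stays near one. A true reserve of 0.5 would then appear as 0.75, and the tissue would look impressively responsive.

The recordings cannot separate a from B, so handling must keep a near one. Nutrient medium at body temperature does this for up to six hours, which leads to the procedure.

1. Cut 4–22 mg pieces straight into 37 °C high-glucose DMEM containing stabilized glutamine, HEPES and 1% bovine serum albumin. Keep them at that temperature until loading.
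2. Weigh them and transfer them to assay DMEM. For a 200 µL fill, a piece of m mg needs (200 − m) µL, which keeps oxygen availability comparable.
3. Add vehicle or agonist, seal, and allow about 45 minutes to equilibrate.
4. Obtain B and S from a shared window before cumulative heat levels off.
5. Calculate R for each mouse, then its mean and confidence interval.

Support for a being near one in warm medium is still modest. Estimate it by dividing basal output from early-harvested tissue by that from comparable tissue taken just before loading, and inspect the confidence interval before putting R into the model.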